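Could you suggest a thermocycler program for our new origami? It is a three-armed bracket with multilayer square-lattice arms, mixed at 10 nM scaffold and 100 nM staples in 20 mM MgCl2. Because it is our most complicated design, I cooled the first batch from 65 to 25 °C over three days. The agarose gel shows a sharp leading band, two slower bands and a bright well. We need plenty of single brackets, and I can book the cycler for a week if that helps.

A scaffold scatters considerably more light once it folds, because bound staples roughly double its mass while free staples scatter little. You can therefore see when folding happens. Even complex designs can finish in 1–4 hours within a few degrees, and further warmth appears mainly to let finished objects stick together. A week could make your gel worse.

1. Put your usual mixture in a temperature-controlled fluorometer, with excitation and detection both at 350 nm.
2. Denature at 67 °C, then descend 1 °C at a time, recording for 30 minutes per step. Start high, since folding can occur above 60 °C.
3. Mark the steps with large rises. Allow 10–30 minutes for those that plateau promptly and about an hour for those still climbing.
4. Program 15 minutes at 67 °C, those steps only, and a quick drop to 4 °C.

Aggregates scatter too, so run the product beside your old batch and image the extracted leading band. The evidence for short programs covers few designs, and this check will show whether yours benefits.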